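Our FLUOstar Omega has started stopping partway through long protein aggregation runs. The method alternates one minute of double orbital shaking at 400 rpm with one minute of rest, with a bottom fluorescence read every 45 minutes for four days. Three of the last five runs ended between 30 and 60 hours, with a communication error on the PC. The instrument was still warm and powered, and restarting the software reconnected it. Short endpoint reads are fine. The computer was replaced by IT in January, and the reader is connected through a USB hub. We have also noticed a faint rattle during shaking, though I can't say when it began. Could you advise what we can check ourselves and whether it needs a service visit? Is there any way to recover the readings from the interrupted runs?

The likeliest cause is the new PC or the hub dropping the USB connection, since the reader stays powered and restarting the software reconnects it. Plug the reader directly into a rear USB port with a short, sound cable. Ask IT to disable sleep, hibernation and USB selective suspend, and to untick "Allow the computer to turn off this device to save power" for the USB entries in Device Manager. They should also block automatic updates and restarts during runs. Save data locally, with that folder excluded from syncing and antivirus scans.

Have IT compare the three failure times with Windows Event Viewer. Power or USB events point to the connection, while failures at a similar time of day suggest a scheduled task. If neither shows up, ask BMG Labtech to confirm that your driver, software and firmware suit this Windows version.

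The rattle may be unrelated, but prolonged shaking does wear the carrier mechanism. With the power off, look for loose beads or debris and check that the plate sits firmly. Then shake briefly with a different plate, without beads if you use them. If it still rattles, send BMG a recording and book a service before another long run. Stop using it if you hear grinding or get positioning errors.

If it is quiet, run the full four-day method on a buffer plate before risking samples. Should that fail, try another PC. Failure on both warrants a service visit, as does a connection that drops only with shaking on.

The readings up to each failure may well be there, because data are normally saved as the run proceeds. Copy the whole data folder first, then look for the interrupted runs in MARS. If they are missing or won't open, send the copy and log files to BMG support before reinstalling anything. Readings after the disconnection are unlikely to exist, and wells still flat at that point cannot be called negative.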